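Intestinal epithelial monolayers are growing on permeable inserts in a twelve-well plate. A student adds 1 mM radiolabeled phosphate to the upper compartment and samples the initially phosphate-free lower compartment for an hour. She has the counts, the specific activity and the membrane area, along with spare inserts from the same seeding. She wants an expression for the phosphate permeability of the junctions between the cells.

Tracer arriving below is the sum of what passed between cells and what was carried through them. At donor concentration C,

Jab = Vmax·C/(Km + C) + P·C.

Far above Km, the first term levels off at Vmax. Even for a scarce carrier, that ceiling can exceed P·C at 1 mM. The obvious quotient, Jab/C, therefore gives approximately P + Vmax/C.

Isolating P takes a second equation. At zero voltage, diffusion works equally in both directions, whereas an absorptive carrier favors one. Put 1 mM labeled phosphate beneath the spare inserts, leave the upper compartment phosphate-free, and measure upward flux per unit area. Then Jba ≈ P·C, so

P ≈ Jba/C, and active flux ≈ Jab − Jba.

The original quotient is too large by the factor Jab/Jba, which exceeds two if carriers dominate. Call the downward flux passive only if the confidence interval on that ratio lies close around one.

Inserts are unclamped, so verify that their voltage is negligible. Leaky edges or secretion through cells would make even Jba/C an overestimate.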